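A brain imager would naturally assume that fewer networks mean steadier results, with fewer connections to estimate. Yet when the program PROFUMO describes resting scans with only a few, people's connection patterns agree less. Separate signals are probably being lumped together, producing links that aren't there.

A fly geneticist might just as reasonably expect a second copy of a pigment gene to double eye colour. At certain insertion sites it does much more, for reasons unexplained. A line that merely doubles can therefore be strongly silenced and still be scored as normal.

Both researchers have settled part of the answer in advance, leaving the remainder to take up the error.

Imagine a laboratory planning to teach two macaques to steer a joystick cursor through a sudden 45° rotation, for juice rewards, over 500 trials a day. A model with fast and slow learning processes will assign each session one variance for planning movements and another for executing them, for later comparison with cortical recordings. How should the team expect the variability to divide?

What has been settled in advance is that noise stays level while the animal learns. That is the counterpart of the network count and the twofold rule, and the division of variability is the remainder. In humans, the assumption makes execution noise look larger and planning noise smaller, apparently because the fast process gets noisier as its contribution grows. Monkeys may do likewise, in which case the team would underrate the very fluctuations it might find in preparatory brain activity.

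To find out, it should let fast planning variance rise with the square of the fast state, and compare this with level noise and with execution noise that follows the last error. The AIC ranking may be close. More revealing is whether consecutive departures from the noise-free learning curve resemble each other, measured as lag-one autocovariance in 21-trial windows and set beside each model's simulations. A wayward plan lingers, whereas a slip of the hand prompts an opposite correction. If planning noise is what grows, the measure should rise soon after the rotation begins.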